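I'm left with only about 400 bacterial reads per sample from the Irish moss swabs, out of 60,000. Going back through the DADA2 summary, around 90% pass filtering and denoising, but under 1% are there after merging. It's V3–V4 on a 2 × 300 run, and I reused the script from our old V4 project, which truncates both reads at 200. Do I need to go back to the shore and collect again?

No, your samples are almost certainly fine. The truncation is the problem: two 200-base reads cover only 400 bases, while V3–V4 is roughly 440 to 465 with primers, or 400 to 430 without. DADA2 needs another 12 bases of overlap, so almost nothing can merge.

Go back to the raw FASTQs, remove the V3–V4 primers with cutadapt, and try truncLen = c(270, 210) with maxEE = c(2, 4). Adjust to your quality profiles, keeping the two lengths totaling at least 450. Test three or four samples, relearning the error rates. You should see most denoised reads merge, typically 70% or more.

Check the script for other V4 leftovers too, especially the primer sequences, trimLeft values, any length filter around 250 bases, and a V4-specific classifier. Heavy losses at chimera removal usually mean primers are still attached.

If too many reads now fail filtering, shorten the reverse read and keep more of the forward, or relax the reverse maxEE to 5. Should the reverse reads prove unusable, forward reads alone will still give a reasonable genus-level profile.

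Once taxonomy is assigned, remove chloroplast and mitochondrial sequences before judging depth, since Irish moss can contribute both. Discard the current table, as those 400 reads are biased toward unusually short amplicons.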